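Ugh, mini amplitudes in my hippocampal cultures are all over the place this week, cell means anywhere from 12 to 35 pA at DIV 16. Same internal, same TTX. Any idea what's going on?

My best bet is variable series resistance, though some of that spread is normal at DIV 16. Plot each cell's mean against series resistance, noise and coverslip, then check these in order:

1. If small, slow events go with poor access, accept only cells under 20 megaohms with less than 20% drift.
2. If noisy cells have larger means, you're missing small events. Fix the noise and reanalyze with one threshold.
3. If values cluster by coverslip, suspect density, health or feeding, and compare another plating.
4. If large cells show slow decays or bursts, try fresh GABA-A blocker or fresh TTX, respectively.

If none fits, it's probably cell variation. Stick to pyramidal neurons, since interneurons often have larger minis, and interleave your conditions.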